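Cut a fission yeast chromosome near a dispensable tip, and almost every cell may still form a colony. The broken DNA is eaten back to a repeat, which recombines to supply a new end. Judged by killing, an excellent nuclease appears dead.

In saturation-transfer NMR, a sugar unit pressed against a protein can vanish from the contact map. Its spectral lines become too broad to detect, probably through shuttling between bound and free states. Each method asks for something extra: the cut must be lethal, or the line must stay narrow.

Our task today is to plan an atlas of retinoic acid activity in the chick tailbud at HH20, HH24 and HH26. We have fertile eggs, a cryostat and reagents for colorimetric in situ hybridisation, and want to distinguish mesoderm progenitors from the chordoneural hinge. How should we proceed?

Any target gene adds a condition too, since cells must be equipped to transcribe it, and those that aren't will look unstimulated. Signalling corresponds to the cut, and staining to the death. That cannot tell us which gene to pick. We simply have to know that the customary choice, RARβ, is weak in the late tailbud and would leave active regions off our atlas.

Choose Crabp2, whose different response elements, DR1/DR2 against DR5, may explain its success here. Cut medial sagittal, lateral sagittal and transverse sections, scoring the progenitors and the neural and notochord parts of the hinge separately. Then test the readout in the tailbud, because staining elsewhere proves only that a probe works. After 24 hours of culture, HH19-22 explants given 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram to inhibit synthesis, should be paler than vehicle controls.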